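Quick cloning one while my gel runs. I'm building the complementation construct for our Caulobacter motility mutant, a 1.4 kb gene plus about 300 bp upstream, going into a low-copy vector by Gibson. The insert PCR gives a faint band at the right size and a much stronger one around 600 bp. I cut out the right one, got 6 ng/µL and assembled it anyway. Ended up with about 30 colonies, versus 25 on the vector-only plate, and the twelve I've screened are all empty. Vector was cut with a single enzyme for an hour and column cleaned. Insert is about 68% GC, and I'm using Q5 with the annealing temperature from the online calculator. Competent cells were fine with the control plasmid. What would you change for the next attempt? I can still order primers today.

I'd fix both the vector background and the PCR. Thirty colonies against 25 means you're mostly recovering uncut or reclosed vector, with too little insert to compete, so I wouldn't screen more.

Order new insert primers today, with 20 to 25 annealing bases checked against the genome for second sites, plus 25 to 30 base overlaps of moderate GC. The 600 bp band is probably mispriming. Also order primers to amplify the backbone, if it's a manageable size, since PCR from about 1 ng followed by DpnI leaves very little background. Otherwise, digest for three hours, with two enzymes if your overlaps allow, then dephosphorylate and gel purify.

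Meanwhile, try your current primers with Q5 GC enhancer, a gradient from the calculated annealing temperature up to 72°C, and a 60 to 75 second extension. If the small band persists, reamplify a little of your purified 1.7 kb product for about 20 cycles. Pool reactions and cut under blue light, aiming for at least 20 ng/µL.

Assemble 50 to 100 ng of vector with a threefold molar excess of insert for an hour at 50°C, and repeat the vector-only control. If the PCR remains stubborn, amplify the insert as two overlapping pieces. Sequence the whole insert once you have a clone.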